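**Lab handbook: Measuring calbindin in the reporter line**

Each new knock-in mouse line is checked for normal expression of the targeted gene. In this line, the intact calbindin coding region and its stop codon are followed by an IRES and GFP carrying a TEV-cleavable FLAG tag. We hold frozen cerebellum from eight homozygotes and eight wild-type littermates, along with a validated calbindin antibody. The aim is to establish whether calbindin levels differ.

A tag attached to the measured protein can distort its band and mimic reduced abundance, which calls for comparing genotypes after cleavage. Here the tag belongs to GFP, which is translated separately. Calbindin is the same molecule in both genotypes, so an ordinary Western blot is appropriate and TEV treatment would add nothing.

1. Lyse and denature all tissues identically, because uneven extraction can resemble a genotype effect.
2. Run a dilution series and choose a load within the linear range, so that signal tracks amount.
3. Alternate genotypes across the gel to keep uneven transfer from favoring either group.
4. Stain for total protein before probing for calbindin, so that each band can be corrected for loading.
5. Divide the mean corrected knock-in signal by the wild-type mean. Calculate the confidence interval across mice, since repeated lanes are not independent.
6. Report this ratio as relative calbindin abundance. Take a clear decrease seriously, because an insertion after the stop codon can still alter the transcript's stability or translation.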